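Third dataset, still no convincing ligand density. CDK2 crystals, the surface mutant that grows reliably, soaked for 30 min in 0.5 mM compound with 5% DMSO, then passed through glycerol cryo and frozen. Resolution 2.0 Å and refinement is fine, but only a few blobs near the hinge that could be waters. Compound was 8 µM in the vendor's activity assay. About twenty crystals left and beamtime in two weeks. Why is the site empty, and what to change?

My best bet is low occupancy from a short soak, followed by washout if the cryo lacked compound.

1. An 8 µM binder can leave quickly, so I'll match compound and DMSO concentrations in the cryo and freeze within seconds.
2. The soak was probably too mild. I'll try 2 to 5 mM in 5 to 10% DMSO, for two hours and overnight, with three crystals each, testing tolerance on one first.
3. Solubility may be limiting, so I'll check for precipitate in mother liquor beforehand.
4. The vendor probably assayed cyclin-bound CDK2, and my mutant alone may bind more weakly. I'll check by thermal shift or ITC.

Two crystals go into staurosporine as a soaking control. I'll also start seeded co-crystallization now with 1 mM compound, so there's a fallback by beamtime.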